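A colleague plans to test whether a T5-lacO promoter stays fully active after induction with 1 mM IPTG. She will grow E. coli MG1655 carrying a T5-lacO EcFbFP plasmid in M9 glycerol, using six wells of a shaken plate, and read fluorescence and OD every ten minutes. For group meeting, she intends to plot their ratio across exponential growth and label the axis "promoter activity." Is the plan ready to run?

The reporter is EcFbFP, strongly expressed in minimal medium with glycerol. Its fluorescence/OD falls steadily during exponential growth under these conditions, while YFP's stays nearly level, so her plot would suggest a shutdown that depends on the reporter. She should replace EcFbFP with iLOV, which removes the decline. On the same well-aerated plate, she should grow nonexpressing cells and a YFP strain with matching promoter, vector and host. After subtracting the nonexpressing cells' fluorescence/OD in each channel, she should credit the promoter only with trends that iLOV and YFP share.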